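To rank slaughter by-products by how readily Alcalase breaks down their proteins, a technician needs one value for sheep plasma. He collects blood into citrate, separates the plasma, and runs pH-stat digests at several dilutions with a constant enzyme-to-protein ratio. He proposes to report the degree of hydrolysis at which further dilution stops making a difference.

**Why might that plateau mislead?**

Every dilution retains the same small solutes per unit of enzyme, so all could be suppressed, perhaps by a third or more.

**How can he get a fair value?**

He should dialyse the plasma cold (14 kDa cutoff), replacing the distilled water until it stays near 1 µS/cm. He should then redetermine protein and base his dilutions and doses on that figure.

**How will he know it mattered?**

The evidence is limited to bovine plasma, so he should compare dialysed and untreated portions at both extremes of loading.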